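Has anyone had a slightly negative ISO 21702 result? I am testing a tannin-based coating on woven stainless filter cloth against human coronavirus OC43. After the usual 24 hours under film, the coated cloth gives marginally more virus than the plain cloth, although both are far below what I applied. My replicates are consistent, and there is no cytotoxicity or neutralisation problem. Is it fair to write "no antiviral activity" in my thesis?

First add three or more empty sterile plastic dishes to a repeat run, keeping inoculum, film, duration and recovery identical. Plain stainless filter can reduce recoverable OC43 by four or five orders of magnitude under your conditions. A coating could therefore be active, fall slightly short of the metal it covers, and score negative.

Take mean log₁₀ titres per cm² for plain cloth recovered immediately (U₀) and for incubated plastic (P), plain cloth (U) and coated cloth (C). U₀ − P tells you what time alone does, and P − U tells you what steel adds. Present P − C beside the usual U − C, explaining that it is outside the standard and may include exposed metal and trapped virus.

Should U fall well below P, try brief drying. Leave 75 µL uncovered on 2.5 cm squares and on plastic in your safety cabinet until dry, usually around three hours, then recover and titrate. If U now sits near P, U − C belongs to your coating. Do check that condition, because the evidence on steel filters is limited, and report the wet and dry results separately.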